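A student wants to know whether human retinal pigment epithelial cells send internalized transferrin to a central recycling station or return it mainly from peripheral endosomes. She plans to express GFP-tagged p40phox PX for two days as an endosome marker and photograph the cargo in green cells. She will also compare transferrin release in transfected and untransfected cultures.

**1. What could a quick reading of her images get wrong?**

She could credit these cells with a peripheral route that her marker created. In Balb 3T3 fibroblasts, PX binding to PI3P eliminates the central Rab11a compartment, and transferrin gathers in enlarged probe-coated endosomes. If the probe acts by displacing the lipid's normal partners, epithelial cells could well be vulnerable too.

**2. Would matching release curves, or using only weakly green cells, settle the matter?**

No. The affected fibroblasts release transferrin normally, and even their weaker expressers lack the central receptor pool. A release rate does not reveal the route taken.

**3. What should she do?**

She should load fluorescent transferrin for 45 minutes under her intended expression conditions, stain Rab11a, and take confocal images. She then counts how often each marker clusters beside or below the nucleus in a few dozen PX cells, including weak ones, against untransfected neighbours, GFP alone and non-binding PX R57Q. A deficit calls for shorter or lower expression and another count. If it persists, she should answer her question in probe-free cells, staining EEA1 after fixation.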